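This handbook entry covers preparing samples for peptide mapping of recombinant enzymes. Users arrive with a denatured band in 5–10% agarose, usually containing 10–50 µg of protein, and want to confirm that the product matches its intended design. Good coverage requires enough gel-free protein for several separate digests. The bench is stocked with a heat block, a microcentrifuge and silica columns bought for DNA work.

Add about 1% fresh DTT or β-mercaptoethanol before heating the slice.

1. Combine gel and reductant with NaI and NaCl at final concentrations of 5 M and 1 M, which promote binding.
2. Only then melt and load. Without reductant, much of the protein apparently stays on the silica, starving the digests. Reducing only at elution is insufficient.
3. Rinse with absolute ethanol to retain protein, and elute with 0.1% SDS in 20 mM Tris, pH 8.
4. Compare eluate with input on a gel, because supporting evidence is limited, then remove SDS before digestion.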